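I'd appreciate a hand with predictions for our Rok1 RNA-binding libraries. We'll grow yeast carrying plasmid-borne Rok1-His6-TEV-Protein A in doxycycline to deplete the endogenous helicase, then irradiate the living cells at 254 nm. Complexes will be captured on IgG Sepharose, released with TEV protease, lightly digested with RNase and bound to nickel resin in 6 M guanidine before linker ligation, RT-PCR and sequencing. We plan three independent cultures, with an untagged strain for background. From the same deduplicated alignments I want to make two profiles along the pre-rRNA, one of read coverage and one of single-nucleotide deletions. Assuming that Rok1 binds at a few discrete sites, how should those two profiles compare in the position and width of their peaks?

Expect both profiles to peak at the same sites, with deletions much narrower. Coverage reflects the RNase-protected fragments, roughly 20–50 nucleotides wide, whereas deletions arise where reverse transcriptase skips the crosslinked residue, giving spikes of roughly one to three nucleotides, often at uridines.

Could the tag distort binding? Rok1 is essential, so normal growth in doxycycline would argue against serious impairment. A subtler effect would alter the contacts feeding both profiles, since they come from the same reads, without changing how they compare.

So expect sharp deletion spikes within broader coverage peaks, not necessarily centred or present in every peak, reproducible across cultures and enriched over the untagged control.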